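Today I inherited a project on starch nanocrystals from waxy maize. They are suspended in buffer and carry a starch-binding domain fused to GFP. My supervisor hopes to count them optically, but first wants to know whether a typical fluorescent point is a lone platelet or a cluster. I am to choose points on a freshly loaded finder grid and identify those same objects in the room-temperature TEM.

Clusters could form after I take the fluorescence picture, as evaporation pulls platelets away from their mapped positions. Drying them beforehand would weaken the GFP. I'll therefore deposit them in gelatin at a final 1%, blot, capture the fluorescence right away, and let the grid dry for TEM with no rinse or stain.

Gelatin keeps cellulose nanocrystals stationary, separate and luminous without masking their outlines. Starch is an extrapolation, so I must verify that the platelets tolerate mixing at 45 °C, show enough contrast and form matching constellations in both microscopes.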